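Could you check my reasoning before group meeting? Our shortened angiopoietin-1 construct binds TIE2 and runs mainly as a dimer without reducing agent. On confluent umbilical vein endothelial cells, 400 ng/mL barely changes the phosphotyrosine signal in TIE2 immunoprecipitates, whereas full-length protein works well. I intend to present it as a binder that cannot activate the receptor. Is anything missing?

You still need to look at the junctions. A mostly dimeric ligand might activate a few patches of TIE2 there, too little to shift a measurement of all cellular receptor. Your full-length control only shows that the blot detects strong stimulation.

Expose confluent coverslips for an hour to a dose series beginning at your current concentration, alongside vehicle, full-length angiopoietin-1 and angiopoietin-2. Fix, label total TIE2, phospho-Tyr992 TIE2 and nuclei, and photograph everything at the same unsaturated settings. Working blind, use the total channel to mark several hundred randomly chosen contacts per treatment.

The deciding number for each contact is (phospho − background)/(total − background). It distinguishes activation from simple recruitment, which angiopoietin-2 should illustrate. Summarize each of at least three independent experiments separately, and check specificity by knocking down TIE2.

A repeatable increase over vehicle means you should present the construct as a weak, junction-localized agonist. Describe it as inactive under your conditions only if the images are negative too and the controls behave.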